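A breeder buying rd6 mice naturally assumes that their retinal degeneration reflects the rd6 mutation. Yet a colony can also carry rd10, which routine genotyping misses. Pups with two copies lose their photoreceptors rapidly, and rd6 takes the blame.

Virologists likewise trust a mutant and its repaired control to differ at one gene. Isolation and passage introduce other changes, which can create or conceal an effect. In both fields, the stock contributes more than its label declares.

**Worked case**

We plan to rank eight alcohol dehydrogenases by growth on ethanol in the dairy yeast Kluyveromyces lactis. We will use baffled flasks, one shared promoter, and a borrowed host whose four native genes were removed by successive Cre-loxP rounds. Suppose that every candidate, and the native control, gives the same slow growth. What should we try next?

The borrowed host, like the mice and viruses, is known only by its intended mutations. An unlisted defect could hold all transformants to one rate, making unequal enzymes seem interchangeable. This can happen in decarboxylase-negative baker's yeast, but in K. lactis it is only a suspicion.

Find out whether the native gene brings growth near the wild-type rate. Grow the parent, the empty-vector host and the rescued host on ethanol. If rescue falls far short, say to a third, remake only the necessary deletions with Cas9 in a healthy parent. Unlike the breeder, you have no known allele to screen out. Recovery should improve if the background was responsible, and all eight candidates should then be compared afresh.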